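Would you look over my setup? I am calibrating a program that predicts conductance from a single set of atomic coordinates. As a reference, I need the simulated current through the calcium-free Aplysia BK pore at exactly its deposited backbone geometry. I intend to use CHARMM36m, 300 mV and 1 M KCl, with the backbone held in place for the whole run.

Your setup is right for this purpose. Restraints mislead when you ask which functional state this structure represents, because they prevent the slight compaction and drying that cut its current. You need the current at the deposited geometry, and releasing the backbone would change the very conformation being tested.

Keep the restraints through equilibration and production, keep lipids out of the cavity, and divide net transferred charge by time across independent replicas. Use that value for your calibration, reporting it as the current through the deposited coordinates.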